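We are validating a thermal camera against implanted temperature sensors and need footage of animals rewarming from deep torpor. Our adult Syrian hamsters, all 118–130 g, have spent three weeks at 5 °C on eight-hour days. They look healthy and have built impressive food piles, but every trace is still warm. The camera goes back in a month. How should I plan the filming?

Those food piles matter, because well-fed Syrian hamsters can take three months to hibernate, whereas shortage triggers it early. Yours are already acclimated and within the suitable 115–135 g range. With explicit approval for restriction in the cold, remove the piles, keep nests and water, and feed 10 g, then 5 g the next day, then 3 g daily. Plan filming from about ten days after starting. This timing comes from one laboratory, so watch your traces. Failed arousal can kill, so agree on rescue limits and check torpid animals' breathing daily.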